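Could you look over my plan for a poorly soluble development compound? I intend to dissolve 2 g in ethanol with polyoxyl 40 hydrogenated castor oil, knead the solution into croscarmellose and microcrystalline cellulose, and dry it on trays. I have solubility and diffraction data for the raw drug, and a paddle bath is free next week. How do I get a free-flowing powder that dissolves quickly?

Hold the cellulose back until the ethanol has gone. Drying a drug with it can either slow or speed release relative to a dry blend. For ezetimibe, adding it last can roughly double early release where extra surfactant does not help.

Dissolve your 2 g with 0.5–1.5 g of surfactant in minimal ethanol, and knead with 5 g of croscarmellose alone. Dry for a day at 40 °C, then sieve to 0.3–0.85 mm. Blend in dry cellulose until Carr's index, 100 × (tapped density − bulk density) / tapped density, is about 20% or lower. You may need around 20 g.

Make two comparators as well: a dry blend, and your original preparation with matching composition and sieve fraction. Run all three in triplicate and compare the amounts dissolved at ten minutes. Solubility and diffraction cannot choose for you, because a highly soluble, mostly amorphous powder can still release slowly.

This recipe rests on one drug, and laboratories disagree about the cellulose effect, so let your own curves decide.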